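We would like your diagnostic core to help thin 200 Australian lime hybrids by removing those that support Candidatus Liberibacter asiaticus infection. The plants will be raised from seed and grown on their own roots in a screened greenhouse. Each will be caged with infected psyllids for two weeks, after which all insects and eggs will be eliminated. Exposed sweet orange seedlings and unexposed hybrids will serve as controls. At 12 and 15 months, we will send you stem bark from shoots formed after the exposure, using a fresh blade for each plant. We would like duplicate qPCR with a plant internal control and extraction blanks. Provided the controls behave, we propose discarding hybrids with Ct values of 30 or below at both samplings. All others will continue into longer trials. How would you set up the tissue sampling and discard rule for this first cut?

Discarding is the only irreversible outcome of this screen, so the error that matters most is a strong positive from a plant that does not support infection. A missed infection, whether from patchy distribution or poor psyllid feeding, merely carries a susceptible plant into the longer trials.

Because qPCR detects DNA from dead as well as living bacteria, leftover inoculum deserves attention. Psyllids can deposit bacterial DNA where they feed without establishing an infection. Here, however, the sampled shoots did not exist during exposure, and removal of insects and eggs ends the supply. Passive movement of residual DNA is very unlikely to give a Ct of 30 or below in new bark a year later, and again three months after that. A susceptible rootstock or infected graft could continually feed bacteria into a resistant shoot, but these seedlings grow on their own roots and are inoculated by insects. Any lasting source must therefore be the hybrid's own tissue.

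Contamination is similarly constrained. Fresh blades limit transfer between plants, extraction blanks monitor laboratory carryover, and unexposed hybrids would reveal cross-reaction with lime DNA or the usual resident microbes. A sporadic error would have to strike the same plant substantially on two dates. Stem bark is appropriate because it contains the phloem where the organism lives, while the internal control identifies failed extractions and the sweet oranges show that transmission occurred.

Some discarded plants might have tolerated infection with few symptoms, but they would still meet the stated criterion of supporting it. Conversely, retained plants cannot yet be called resistant, and the proposal makes no such claim.

The sampling and rule can be adopted as submitted. The core should test bark from post-exposure shoots in duplicate at 12 and 15 months and, provided the controls behave, recommend discarding hybrids with Ct values of 30 or below on both dates. All others should continue. Confidence in those discards is high, although some susceptible plants will probably survive this first cut.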